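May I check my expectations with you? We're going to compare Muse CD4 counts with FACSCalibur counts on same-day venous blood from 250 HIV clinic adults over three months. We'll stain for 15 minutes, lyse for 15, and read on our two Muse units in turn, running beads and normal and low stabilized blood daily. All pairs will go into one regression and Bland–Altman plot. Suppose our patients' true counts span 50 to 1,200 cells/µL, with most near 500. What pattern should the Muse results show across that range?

I'll follow the blood through the procedure and look for anything that could bend the relationship. The anticoagulant, presumably EDTA, preserves CD4 staining well over a day. Cells settle in the collection tube, but ordinary mixing reverses that, and a pipette tip that retains a little blood causes a small proportional error. Few lymphocytes should stick to plastic in such a protein-rich sample.

The CD4 antibody also labels monocytes, which could matter at the bottom of the range, since 20 miscounted cells would inflate a count of 50 by 40%. However, monocytes stain more dimly and the assay's lymphocyte gating is designed to exclude them, so I'd expect only a few to leak through. Antibody should remain in excess at 1,200 cells/µL. Lysing solution can damage white cells with prolonged exposure, but 15 minutes is routine, so I see no reason for the top of the range to flatten.

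Then I wonder about the two units, whose capillaries and volume calibrations could differ. A 10% gap would separate their readings by 50 cells/µL at a count of 500 and visibly broaden the pooled plot. But both face daily beads and two levels of stabilized blood. Although fixed cells don't behave exactly like fresh ones, they would reveal a volume error that large over three months. A likelier gap of roughly 2–3% adds little to the ordinary scatter, and alternating units keeps it unrelated to patient count.

I would expect the Muse results to follow a straight line close to identity from 50 to 1,200 cells/µL, with a slope near one and a small bias. The Bland–Altman plot should fan out as counts rise, with a standard deviation of roughly 10 cells/µL at the bottom, 30–50 near 500 and 60–100 at the top. Percentage scatter will be greatest at low counts. Pooling the two units as planned is reasonable.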